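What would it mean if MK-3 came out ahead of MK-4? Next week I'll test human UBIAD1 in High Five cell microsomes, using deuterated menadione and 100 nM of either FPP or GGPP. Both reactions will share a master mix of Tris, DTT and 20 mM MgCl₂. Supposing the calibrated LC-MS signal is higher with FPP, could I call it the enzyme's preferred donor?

The natural first move is to repeat the pair and, if the order holds, declare a preference for FPP. That would only establish which donor gives more product at 20 mM MgCl₂. In this system, magnesium pushes MK-3 formation up and MK-4 formation down, so your master mix favours FPP.

Take the MgCl₂ out of the mix and add it back to each donor separately at 0, 0.1, 1, 10 and 30 mM. Expect GGPP to do best with none added. If the order reverses along the series, the apparent preference depends on the buffer. Follow up any change with NaCl at triple the concentration, which matches ionic strength and tests whether the response is specific to magnesium.

Your own curves matter because findings vary among labs. Yeast-expressed, purified UBIAD1 with 10 µM GGPP gains activity from magnesium and works best at pH 7.0, so compare that pH with 8.5 too.

Report the donors side by side in one buffer and at their respective optima, and attach the magnesium concentration to each claim.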